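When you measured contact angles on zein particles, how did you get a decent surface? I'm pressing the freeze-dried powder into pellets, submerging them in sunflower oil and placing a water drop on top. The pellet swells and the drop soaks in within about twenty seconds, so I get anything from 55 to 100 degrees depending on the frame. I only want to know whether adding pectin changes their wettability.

I haven't measured them myself, but I'd switch to a thin particle film on glass. Pellets wick water and swell, so your angle mostly reflects absorption.

1. Use fresh aqueous dispersions at about 1 to 2% w/v, with matched pH. Remove free pectin by centrifuging and redispersing, treating the control likewise. Avoid aqueous ethanol, which dissolves the particles.
2. Spin coat or drop cast onto clean, ideally plasma-treated glass, building up two or three layers. Check under a microscope for cracks and bare patches.
3. Dry at room temperature, then overnight in a desiccator.
4. Submerge in oil for a fixed time, say 30 minutes. Use one bottle throughout, preferably stripped with Florisil to remove surface-active impurities.
5. Video a 2 to 3 µL drop and read it at the same time after contact, once spreading slows. Measure five spots on each of three films per formulation.

If the films lift, press the pellets harder between polished dies and soak them in oil under vacuum to fill the pores. Compare the first settled frames, rejecting drops already losing volume.

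Either method gives an apparent angle, which is enough for your comparison. I'd expect pectin to lower it, measured through the water.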